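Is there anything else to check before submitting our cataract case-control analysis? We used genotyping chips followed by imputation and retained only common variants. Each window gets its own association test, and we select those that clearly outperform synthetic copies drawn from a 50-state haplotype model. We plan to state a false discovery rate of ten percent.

Yes, check that rate. Your copies are hidden Markov knockoffs, which can yield excess false discoveries under marginal testing, even for common variants at 50 states. Rebuild them sequentially, fitting each dosage on nearby variants outside its linkage cluster and their available knockoffs, then adding permuted residuals to the fit. A generator that suits one score may fail with another, so put hundreds of simulated outcomes with known causes through your exact pipeline. Average the false share of selections, treating none selected as zero, and report it. Permuting case labels cannot reveal this failure.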